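When a step is driven beyond its optimum, a poor result may reflect the conditions more than the thing being tested.

Consider a coating meant to guide new crystals onto damaged teeth. In a heavily supersaturated bath, coated and bare enamel can both collect disordered mineral, probably through spontaneous precipitation. The coating seems useless, although it works in slower artificial saliva. The general point is that stronger drive can favour a competing process.

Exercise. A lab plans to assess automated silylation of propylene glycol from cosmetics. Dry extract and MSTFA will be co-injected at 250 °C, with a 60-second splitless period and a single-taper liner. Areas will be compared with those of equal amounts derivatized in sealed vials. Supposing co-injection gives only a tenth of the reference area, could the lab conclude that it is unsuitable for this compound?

Solution. The hot inlet corresponds to the concentrated bath, and co-injection to the coating on trial. The competing process is different: MSTFA, boiling near 130 °C, is probably flushed away before it finishes reacting. A workable method might be rejected on one harsh setting, so the conclusion would be premature.

For chloropropanols, an inlet near 100 °C can outperform 200–250 °C, giving roughly 40% of the reference response. Results are inconsistent between labs, and extending this to glycol is a suspicion to test. Scan 50–250 °C with four replicates per setting, comparing absolute areas. If the inlet is programmable, also try 60 °C rising at 2 °C/s to 250 °C, with 120 seconds splitless, which can lift chloropropanols to half or more. If heat is the problem, these gentler runs should give larger peaks. Judge the method at its best setting, using a labelled analogue and co-injected calibrants to correct for partial conversion.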